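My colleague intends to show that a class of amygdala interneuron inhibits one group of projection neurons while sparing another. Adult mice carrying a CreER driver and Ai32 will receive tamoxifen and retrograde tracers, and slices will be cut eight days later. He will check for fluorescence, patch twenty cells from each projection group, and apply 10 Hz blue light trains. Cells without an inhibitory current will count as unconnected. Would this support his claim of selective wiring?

As written, the plan could demonstrate input, but it could not establish that either group is spared. Fluorescence doesn't show that light makes an interneuron fire, and a connection from a silent cell looks like no connection.

This is a known problem in the spinal dorsal horn. In young Nos1-CreER;Ai32 mice, brief, modest flashes evoke no spikes a week after tamoxifen, while photocurrents are far larger at three weeks, probably through opsin accumulation. Adult amygdala may follow a different timetable, so he needs to check his own cells. I recommend these changes.

1. Move the first recordings to about three weeks after tamoxifen as a starting point.

2. Before mapping, patch labelled interneurons in the same kind of slice, with the same objective and light power. Give ten 5 ms pulses at each of 0.1, 2 and 10 Hz, and calculate the fraction that evoke a spike. This is the most important addition. Even with constitutive expression, some spinal populations often fail at 2 Hz, whereas others, under different conditions, follow 10 Hz.

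3. Clamp those cells at −70 mV and measure the photocurrent during a 500 ms light step.

4. If the current is tiny and there are no spikes, retest later or try more light. If it is large but firing is poor, don't count on a longer wait. If only the faster trains fail, drop them.

5. Map both projection groups with ten 5 ms pulses at 0.1 Hz first, looking for short latencies that barely vary.

6. Confirm apparently direct connections in tetrodotoxin plus 4-aminopyridine.

A clear opsin-dependent current on day eight would still count as functional input. His selectivity claim, however, rests on the cells that don't respond, so he should establish reliable presynaptic firing before collecting the forty target recordings.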